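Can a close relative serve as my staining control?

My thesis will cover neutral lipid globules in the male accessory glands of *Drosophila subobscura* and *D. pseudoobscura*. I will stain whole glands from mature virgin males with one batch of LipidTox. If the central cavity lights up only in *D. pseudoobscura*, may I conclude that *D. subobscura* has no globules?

No. A bright relative shows that the dye works, but cannot validate another species' negative. Intact *D. pseudoobscura* glands stain clearly, whereas *D. willistoni* globules are difficult to see with LipidTox until the gland is pierced. Whether *D. subobscura* shares that difficulty is something you would need to test, so treat a dark result as unknown.

Set up a few pierced and whole glands of both your species. Give them 20 minutes in 4% paraformaldehyde and an hour in LipidTox diluted 1:50 in phosphate-buffered saline, then image by confocal. Take bright-field and differential interference contrast images too, to make sure piercing has not drained the secretion.

Signal confined to pierced glands means the globules are present, and you should pierce that species from then on. If there is still none, give fresh opened glands an hour in LysoTracker Deep Red at 1:100 in the same buffer. This guards against one dye failing, although it does not identify lipid.

Drained glands, a dark control or conflicting dyes call for another run. With contents retained, a bright control and both dyes negative, report that no neutral lipid structures were detectable.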